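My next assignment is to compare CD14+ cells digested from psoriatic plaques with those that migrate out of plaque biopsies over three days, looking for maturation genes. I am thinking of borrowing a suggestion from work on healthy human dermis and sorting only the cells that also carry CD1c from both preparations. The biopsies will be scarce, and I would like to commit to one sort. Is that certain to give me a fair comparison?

No, it isn't. Without that gate I risk reading subset differences as maturation, because in healthy dermis cultured for a day, CD1c+ dendritic-like cells can leave while CD1c− macrophage-like cells remain. But even there the evidence is thin and labs' findings differ, and I can't assume it for inflamed tissue over three days. I'll stain for CD1c, keep both fractions, and count them in fresh biopsies, all migrants and spent biopsies. If CD1c− cells stay and migrants are CD1c+, I'll compare the CD1c+ sorts. If both migrate, I'll analyse each separately.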